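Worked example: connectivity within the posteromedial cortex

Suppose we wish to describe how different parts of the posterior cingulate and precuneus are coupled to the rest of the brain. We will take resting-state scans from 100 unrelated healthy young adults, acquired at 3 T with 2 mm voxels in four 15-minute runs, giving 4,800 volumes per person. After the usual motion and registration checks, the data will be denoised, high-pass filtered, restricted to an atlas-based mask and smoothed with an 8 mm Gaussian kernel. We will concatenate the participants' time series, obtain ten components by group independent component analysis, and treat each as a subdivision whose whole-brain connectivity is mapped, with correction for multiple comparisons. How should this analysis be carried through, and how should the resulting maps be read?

First, regress the ten spatial components together against each person's masked data to obtain ten time courses. Then regress those together against that person's whole-brain data, giving one connectivity map per component. Combine each person's runs and test the maps across the 100 participants by permutation, correcting across voxels and components.

Could 8 mm smoothing blur the subdivisions together? It would if they were only a few millimetres wide, but dividing several tens of cubic centimetres into ten gives territories roughly 15–20 mm across. Smoothing will soften their borders while leaving their centres distinguishable, and fitting the time courses jointly accounts for signal shared between neighbours. Ten is our chosen level of description, so it is not a count of anatomical areas.

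Each map should therefore be read as the regions whose activity covaries with one subdivision after accounting for the other nine. Together, they describe how functional coupling varies across the posteromedial cortex, with ventral posterior cingulate expected to favour the default mode network and more dorsal parts to favour control, attention or sensorimotor networks.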